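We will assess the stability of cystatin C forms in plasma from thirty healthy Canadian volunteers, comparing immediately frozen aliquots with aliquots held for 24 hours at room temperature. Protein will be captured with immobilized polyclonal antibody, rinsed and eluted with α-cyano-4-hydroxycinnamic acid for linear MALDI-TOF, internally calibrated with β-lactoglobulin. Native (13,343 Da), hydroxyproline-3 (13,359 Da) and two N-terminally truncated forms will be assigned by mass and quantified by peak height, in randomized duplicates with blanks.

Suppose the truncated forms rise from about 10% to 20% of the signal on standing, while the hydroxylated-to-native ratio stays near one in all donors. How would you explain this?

The two observations concern modifications with different origins. Proline hydroxylation occurs inside cells before secretion and should neither advance nor reverse in stored plasma. The flexible N-terminus, however, remains exposed to plasma peptidases, which stay active at room temperature.

The 13,359 Da assignment deserves a check, because the leucine-68-to-glutamine variant is only 1 Da lighter and would be indistinguishable in linear MALDI-TOF. That variant, however, is very rare and causes a hereditary amyloid angiopathy found chiefly in Icelandic families. To explain the result, essentially all thirty healthy Canadians would have to be carriers, which is not credible. Partial hydroxylation is normal and readily explains a pair of peaks in everyone.

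Methionine oxidation also adds 16 Da. If oxidation during standing were substantial, the heavier peak should gain on the native one, so the steady ratio argues against it. Clipping during capture or fragmentation in the instrument would affect both aliquots alike and could not readily explain the increase. Peak heights need not equal molar fractions exactly, but the same forms are being compared under the same conditions, so the direction of change is reliable.

The likeliest explanation is therefore ex vivo N-terminal trimming by plasma aminopeptidases or related proteases, acting on native and hydroxylated cystatin C at similar rates. A starting distribution of about 45:45:10 for native, hydroxylated and truncated forms becomes about 40:40:20, meaning that roughly 11% of each intact form is cleaved. If only one were attacked, the ratio would move to about 0.8 or 1.3, although a slight preference could go unnoticed. The initial 10% may have arisen in the circulation or during processing before freezing. The hydroxylation ratio thus tolerates a day at room temperature, whereas measuring truncated forms requires prompt, consistent separation and freezing.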